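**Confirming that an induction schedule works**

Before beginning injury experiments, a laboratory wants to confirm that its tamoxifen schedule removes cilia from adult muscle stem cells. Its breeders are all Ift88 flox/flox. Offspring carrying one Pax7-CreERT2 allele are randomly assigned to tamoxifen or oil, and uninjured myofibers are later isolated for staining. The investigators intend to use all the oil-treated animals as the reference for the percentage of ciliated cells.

Ciliation in adult muscle stem cells can depend on the number of working Ift88 copies. An induced, Cre-positive flox/+ mouse may have fewer ciliated cells and poorer regeneration than a mouse with both copies, although the size of the shortfall is uncertain. A reference group containing such animals makes complete deletion appear less effective.

In this colony, two flox/flox parents can produce only flox/flox offspring. There are no conditional heterozygotes to separate out, and the planned comparison of tamoxifen with oil is appropriate for checking induction.

Examine roughly 20 fibers from each of four or more animals per treatment. Identify stem cells by PAX7, the ciliary base by FOP and the shaft by detyrosinated tubulin. Classify each cilium as absent, under 1 µm or longer, remembering that the base remains after the shaft is lost. Reduce the counts to a percentage for each animal, and compare the treatments with an ordinary two-sample test and confidence interval. A large fall after tamoxifen supports using the schedule.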